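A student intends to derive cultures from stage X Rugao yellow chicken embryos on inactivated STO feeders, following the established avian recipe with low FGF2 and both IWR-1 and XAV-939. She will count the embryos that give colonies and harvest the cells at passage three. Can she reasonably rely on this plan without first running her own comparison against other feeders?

Plate on STO as planned, with no preliminary comparison. Expected cultures equal embryos plated multiplied by the fraction giving colonies. That fraction approaches one on STO but is about a tenth on primary mouse fibroblasts, and using the advantage does not require knowing its cause. Her breed is the one for which this holds, provided she uses avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Only changing feeder, breed, species or medium would require a comparison. Passage three falls within the roughly six available, so she should proceed.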